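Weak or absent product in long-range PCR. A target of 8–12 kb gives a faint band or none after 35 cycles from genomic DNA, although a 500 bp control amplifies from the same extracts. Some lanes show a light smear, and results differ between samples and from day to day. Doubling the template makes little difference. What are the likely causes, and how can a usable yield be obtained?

The likeliest cause is damaged template. Sheared or nicked DNA supports a 500 bp control while containing few intact 10 kb strands, and damage varies between extracts.

- Check template integrity on a 0.6% gel, where most DNA should run above 20 kb, although nicks will be hidden. Re-extract gently, avoid vortexing and repeated thawing, and store in TE at 4 °C.
- Inhibitors would also explain why doubling the template fails. Try fivefold and tenfold dilutions, and clean up the extract if these work better.
- Harsh or marginal cycling reduces yield. Use a long-range enzyme with 100–200 ng DNA per 50 µL, denature for only 10–15 seconds at 94 °C, and extend at 65–68 °C for about one minute per kb, unless its instructions differ.
- Poor priming causes smears. Use a hot start, 25–30 base primers and an annealing gradient, adding 3% DMSO or 1 M betaine for GC-rich targets.

To distinguish these quickly, run intact commercial genomic DNA, your extract and a mixture of both. If only your extract fails, suspect damage. If the mixture also fails, suspect inhibition, and if all three fail, change the primers or conditions.

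Should yield remain low, run 20–25 nested cycles on a 1:100 dilution of the product, or amplify overlapping 3–4 kb pieces.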